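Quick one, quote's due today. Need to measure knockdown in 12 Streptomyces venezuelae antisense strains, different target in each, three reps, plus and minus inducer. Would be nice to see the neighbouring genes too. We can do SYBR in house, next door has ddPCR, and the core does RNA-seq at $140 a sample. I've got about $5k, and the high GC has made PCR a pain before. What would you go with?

I'd go with SYBR in house and keep ddPCR for targets that misbehave. You have 72 samples, so sequencing everything costs $10,080. Each strain only needs two sites on its own target, two neighbours and two references measured, which is about 860 wells in duplicate, plus controls and standard curves. Allow roughly $3,000 for extraction, DNase, reverse transcription, primers and mix, and hold the rest in reserve.

Quote for two primer pairs per target. Give the main pair one primer inside the antisense region and one beyond it, so it can't amplify the antisense. Downstream RNA can survive and hide knockdown, though that may not hold in Streptomyces, so put the second pair there to check.

For the GC, quote for a thermostable reverse transcriptase with random primers. Keep products to 70 to 120 bp where placement allows, and test them on genomic DNA with a 60 to 68 °C gradient, adding 3 to 5% DMSO if needed. Products this short are much easier than cloning PCRs. Use hrdB plus a second reference you've checked for stability, and add an empty-vector strain with and without inducer.

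ddPCR tolerates poor efficiency and low expression better, so get next door's price for a plate or two.

RNA-seq wins if neighbours and off-target effects become the main question. Sequencing only induced cultures, with the strains serving as each other's controls, is still $5,040 before extraction, so I'd save it for your best one or two strains at $840 each. Check that the price includes stranded libraries and rRNA depletion suited to Streptomyces.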